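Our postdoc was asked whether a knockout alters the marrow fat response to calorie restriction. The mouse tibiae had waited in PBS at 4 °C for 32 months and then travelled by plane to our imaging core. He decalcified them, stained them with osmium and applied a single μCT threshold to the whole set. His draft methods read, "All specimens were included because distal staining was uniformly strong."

That inclusion rule needs replacing. After lengthy storage and air travel, a tibia can break open along the proximal shaft and lose marrow while its distal fat stays put. Proximal and total readings may fall enough to hide both the diet response and a genotype difference. Expressing them per marrow volume leaves the error in place, because the drained space is still counted.

I recommend these revisions:

1. Have someone unaware of the groups examine all cross-sections, with the cortex visible and before interpolation, for wall breaches with absent or escaping marrow. Low signal alone and fine vascular channels are not ruptures.
2. List ruptures by genotype, diet, sex and handling.
3. Within matching groups, compare breached and intact tibiae above the tibia-fibula junction, below it and overall.
4. Recalculate proximal and total results from intact tibiae. Keep undamaged distal measurements if they are comparable, and state each region's sample size.

If every restricted knockout bone is breached, that group's proximal and total figures are lower bounds and cannot establish a failed response. The draft should also avoid blaming the flight, since the cause remains unproven.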